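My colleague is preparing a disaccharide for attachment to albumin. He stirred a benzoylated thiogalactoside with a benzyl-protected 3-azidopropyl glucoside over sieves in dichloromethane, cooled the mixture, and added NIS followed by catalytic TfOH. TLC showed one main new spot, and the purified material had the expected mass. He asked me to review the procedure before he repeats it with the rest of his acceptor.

He should keep the premixed procedure and go ahead with the larger batch.

Order of addition becomes a concern when the acceptor carries a thioester, as S-acetyl linkers for protein attachment do. The promoter probably attacks that sulfur as well as the donor's, and the coupling can yield very little. In that case, one consumes the promoter with the donor alone before adding the acceptor.

His linker ends in an azide, which tolerates ordinary NIS/TfOH conditions, as do the benzyl ethers. The acceptor contains no sulfur to compete for the promoter. Activating the donor separately would add a timing constraint and leave a reactive intermediate waiting for its partner, with no thioester to protect.

The clean TLC and correct mass can therefore be read as an ordinary successful coupling. He should confirm the anomeric configuration by NMR as usual, retain the same ratios and concentration, and add the acid slowly enough to hold the temperature. His isolated yield is a reasonable basis for sizing the next run.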